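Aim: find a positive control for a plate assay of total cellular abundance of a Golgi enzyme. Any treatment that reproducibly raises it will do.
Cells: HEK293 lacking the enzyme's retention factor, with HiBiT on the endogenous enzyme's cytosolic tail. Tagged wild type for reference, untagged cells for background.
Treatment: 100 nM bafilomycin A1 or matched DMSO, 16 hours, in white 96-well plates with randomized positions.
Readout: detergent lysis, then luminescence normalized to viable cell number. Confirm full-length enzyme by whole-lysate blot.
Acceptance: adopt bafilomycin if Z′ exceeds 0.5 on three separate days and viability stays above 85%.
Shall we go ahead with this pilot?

Bafilomycin blocks lysosomal acidification, and a Golgi enzyme that has lost its retention factor is plausibly being delivered to lysosomes and degraded. Sixteen hours of inhibition gives it a reasonable opportunity to accumulate. What matters is whether treated wells could become brighter than DMSO wells without containing more enzyme per cell.

Treated cells will have altered organelle pH and may hold the enzyme in different compartments. Both could affect a live-cell reporter, but detergent lysis exposes the tag to the detection reagent in a common buffer, largely erasing those differences. Treated cells could also accumulate tagged fragments, which would luminesce without representing intact enzyme. The whole-lysate blot already addresses that possibility by showing whether the full-length species increases.

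Cell number may differ as well, since 100 nM bafilomycin can slow growth or kill cells over this period. Normalization to viable cells and the 85% viability threshold cover that risk. A small drug effect on the viability measurement might bias the ratio, but it would not produce a stronger full-length band. Solvent is matched, randomized positions keep edge effects from tracking treatment, and untagged cells establish background. Clonal differences between knockout and wild type do not enter the decisive comparison, which is between treated and untreated wells of the same line.

Bafilomycin might also raise abundance through altered synthesis or secretion. That would complicate a claim about mechanism, but a positive control only has to raise the measured quantity reproducibly, and any of these routes would serve. The remaining uncertainty is whether the increase is large enough relative to well-to-well scatter, which is exactly what Z′ above 0.5 on three separate days tests. A weak response would be identified cheaply by the pilot itself.

The pilot should go ahead as written, with bafilomycin adopted if it meets the stated criteria.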